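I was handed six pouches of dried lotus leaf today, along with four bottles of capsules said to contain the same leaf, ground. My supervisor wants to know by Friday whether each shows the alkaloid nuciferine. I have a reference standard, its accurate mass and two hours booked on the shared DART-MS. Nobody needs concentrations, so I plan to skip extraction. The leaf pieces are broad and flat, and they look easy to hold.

I would never put that capsule powder loose in the gas, and on reflection I should distrust the leaf too. Held in forceps, it could burn at the edges and crumble into the inlet. I might then credit one pouch with another's nuciferine.

I need the vapour to leave and the solids to stay, which filter paper allows. I'll wear gloves, fold 7 cm discs twice into cones, and push 10 mg of leaf or 20 mg of capsule contents into each tip. Each gets clamped shut, tip on the gas axis, against a height stop so that position doesn't drift.

My starting conditions will be a 3 cm gap, positive mode, 3 L/min helium and 30 seconds. Leaf gets 350 °C with the grid at 50 V, and powder gets 200 °C at 350 V. Those may not suit lotus, so I'll adjust height and temperature until triplicates all clear a signal-to-noise ratio of 3.

I'll blank with empty cones at both settings and after big signals. Paper can cost sensitivity, so doubtful negatives go for extraction and LC-MS/MS.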